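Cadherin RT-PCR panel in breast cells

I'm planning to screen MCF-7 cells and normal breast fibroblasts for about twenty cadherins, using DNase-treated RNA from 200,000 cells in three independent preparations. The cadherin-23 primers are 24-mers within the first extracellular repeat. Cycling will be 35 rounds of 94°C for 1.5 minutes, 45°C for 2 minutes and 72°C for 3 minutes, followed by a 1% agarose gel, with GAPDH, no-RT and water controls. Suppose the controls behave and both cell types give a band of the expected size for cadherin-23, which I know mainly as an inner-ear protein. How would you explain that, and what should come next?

Cadherin-23 is known for the inner ear because its mutations cause deafness, but its expression extends to other tissues. An adhesion protein appearing in breast epithelial cells and fibroblasts needs no unusual explanation.

The 45°C annealing step does raise the possibility of amplifying a related cadherin, which your negative controls would not reveal. However, both 24-mers would have to prime on the same wrong transcript, with well-paired 3′ ends and about the right spacing. Cadherin repeats share a fold and short motifs, but their nucleotide sequences diverge considerably, and cadherin-23 is distant from the classical cadherins. Permissive annealing is more likely to add extra bands or a smear than to give a lone impostor of the expected size. A 1% gel sizes small products only roughly, so this remains possible, but it is the less likely explanation.

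Thirty-five cycles can also detect scarce transcripts. That limits what you can say about abundance, without making the detection false. Your DNase treatment and clean no-RT controls make genomic DNA an unlikely source.

I would read the result as both cell types expressing CDH23 mRNA. Sanger sequence the band from each to confirm its identity, then compare levels by RT-qPCR with an exon-junction assay in a different region, bearing in mind that your first-repeat primers will miss isoforms lacking that repeat. Follow with immunoblotting suited to a very large protein, and immunofluorescence validated by knockdown. If the protein sits at cell contacts, including those between MCF-7 cells and fibroblasts in co-culture, test whether knockdown weakens adhesion.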